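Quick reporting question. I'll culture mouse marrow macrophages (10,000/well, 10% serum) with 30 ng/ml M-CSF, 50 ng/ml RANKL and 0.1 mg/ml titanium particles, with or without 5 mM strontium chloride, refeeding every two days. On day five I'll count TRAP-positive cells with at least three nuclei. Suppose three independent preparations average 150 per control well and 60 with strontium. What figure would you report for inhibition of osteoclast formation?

The 5 mM strontium catches my eye first, since it's roughly fifty times the serum level in patients taking strontium ranelate. Could that much salt suppress the cultures nonspecifically? It adds at most about 15 mOsm to a medium of around 300, and 10 mM chloride to a background of well over 100. Those are small changes, unlikely to remove more than half your osteoclasts. Millimolar strontium is also the usual range for bone cell culture, and about what its action at the calcium-sensing receptor requires. So the concentration belongs in the sentence you report, but it doesn't alter the calculation.

Both arms get the same titanium, M-CSF, RANKL and feeding, so your control is the right denominator. TRAP-positive cells with three or more nuclei on day five are a standard measure of formation. That gives (150 − 60)/150, or 60% inhibition.

For the error bar, I'd calculate inhibition within each preparation against its own control, then give the mean and standard deviation with n = 3, since marrow preparations vary in yield. That mean may differ slightly from the figure based on the pooled averages.

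I'd write: "Strontium chloride at 5 mM inhibited RANKL-induced osteoclast formation in the presence of titanium particles by 60%, from 150 to 60 TRAP-positive multinucleated cells per well, across three independent preparations."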